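Because a protein's functions share structural parts, an alteration that removes one often weakens another. The kinase BRAF illustrates this. Its R509H mutation is used to break dimers, but also loosens the binding of some inhibitors, probably through linked shape changes. A fading drug response then overstates how much dimers matter.

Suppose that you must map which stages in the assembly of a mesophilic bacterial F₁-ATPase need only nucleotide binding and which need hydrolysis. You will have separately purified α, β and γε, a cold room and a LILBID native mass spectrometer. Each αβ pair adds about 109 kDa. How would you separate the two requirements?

The task calls for selectively disabling something, so any side effect will be attributed to the disabled function.

- The BRAF mutation corresponds to whichever ATP substitute you choose.
- Dimerization, the target, corresponds to hydrolysis.
- Drug binding, supposedly spared, corresponds to stable subunit addition.

One substitute alone could therefore mark a stage as needing hydrolysis when it does not. Which stage is vulnerable has to be learned from F₁ itself, and it appears to be addition of the third pair. Analogues differ here: AMP-PNP can end at α₂β₂γε while ADP and ATPγS reach α₃β₃γε. Evidence across labs is mixed, so check every ligand yourself.

Compare all three with ATP and no nucleotide, maintaining 2 mM nucleotide and MgCl₂ through measurement. Look for complexes near 160, 270 and 378 kDa, and count any stage reached with ADP as independent of hydrolysis, whatever AMP-PNP gives.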